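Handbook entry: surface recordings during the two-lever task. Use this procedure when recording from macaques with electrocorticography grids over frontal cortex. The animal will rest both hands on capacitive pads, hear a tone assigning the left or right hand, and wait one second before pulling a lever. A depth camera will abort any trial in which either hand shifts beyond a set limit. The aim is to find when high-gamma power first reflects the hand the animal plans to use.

1. Save both hands' continuous camera traces. A pass/fail flag hides movements below the limit, and in delayed grasping these can reveal the instructed hand. That is known from only one macaque, so test whether it applies to this rig.
2. Subtract each trial's pre-tone position. A later reference could hide an early shift.
3. For each animal separately, train a cross-validated linear classifier to predict the hand from accepted trials' motion, covering tone and delay. Animals differ, and pooling could dilute one animal's habit.
4. Repeat with shuffled labels to establish chance. Reliably better decoding with real labels flags a possible confound, but does not remove it.
5. In flagged animals, compare left and right power in motion-matched trials and in equally sized random subsets. The random subsets show what losing trials does by itself. Also look for the effect in unflagged animals.

If motion decodes at chance, keep the planning interpretation. Otherwise, report effects that vanish only with matching as movement-linked, and those that survive as candidate cue or selection signals.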